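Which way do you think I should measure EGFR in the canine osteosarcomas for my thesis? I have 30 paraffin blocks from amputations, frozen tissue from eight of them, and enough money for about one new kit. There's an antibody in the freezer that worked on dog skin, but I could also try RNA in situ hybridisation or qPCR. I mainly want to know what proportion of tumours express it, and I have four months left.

I'd use immunohistochemistry with the antibody you have and spend the money on a polymer detection kit. It covers all 30 cases and shows whether the tumour cells themselves express EGFR. The main risk is decalcification, which your skin test probably didn't cover.

1. Check how each block was decalcified and for how long, and choose undecalcified soft tumour wherever possible. Strong acid can weaken staining and badly damages RNA. A day or more in it may also create false membrane staining, though this is uncertain for EGFR.
2. Spend two or three weeks piloting on three or four tumours, starting with the skin protocol and trying half and double the antibody concentration. Include dog skin and an EGFR-negative tissue, each with and without the same decalcification, and a no-primary control. If the negative tissue stains only after acid, count positives treated that way as indeterminate. Use charged slides, and if sections lift, try retrieval overnight at 60°C.
3. Define positivity beforehand, for example membrane staining in at least 10% of tumour cells, then stain everything and have two people score blind.
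4. Report the proportion with its confidence interval, which will be up to about 18 percentage points either way. Treat negatives that also fail a vimentin stain as uninterpretable.

If money remains, qPCR on the eight frozen samples provides useful supporting evidence, though it includes stromal RNA and can't give a reliable proportion. I'd choose in situ hybridisation only if the antibody fails and you have undecalcified or EDTA-treated blocks, so run the pilot with borrowed detection reagents before buying anything.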